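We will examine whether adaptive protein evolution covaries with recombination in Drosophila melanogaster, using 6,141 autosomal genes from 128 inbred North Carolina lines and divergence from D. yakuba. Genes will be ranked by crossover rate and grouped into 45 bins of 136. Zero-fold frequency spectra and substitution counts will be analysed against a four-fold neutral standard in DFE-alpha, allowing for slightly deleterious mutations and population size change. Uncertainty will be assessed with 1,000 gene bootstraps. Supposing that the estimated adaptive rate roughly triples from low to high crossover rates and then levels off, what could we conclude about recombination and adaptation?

Let's start with what DFE-alpha responds to. It takes zero-fold divergence and subtracts the nonadaptive part predicted from polymorphism, using four-fold sites as the yardstick. If adaptation were unrelated to recombination, we would expect a flat remainder, unless the errors in that subtraction changed with crossover rate.

Selection on codon usage could produce such an error. It suppresses synonymous divergence more than polymorphism, so if it works better at high recombination, we subtract too little there. How much would we need? Suppose, roughly, that a quarter of amino acid substitutions are adaptive in the low bins. To triple the adaptive count per site at fixed divergence, the nonadaptive share must fall from 75% to 25%, requiring about a threefold distortion. Codon selection in melanogaster is weak, and a differential bias of tens of percent is more plausible. Scaling by synonymous divergence would add some inflation, but we would still expect a changed slope rather than a wholly manufactured trend. Short introns offer an alternative standard if we want to refine the size.

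We might also worry that slightly deleterious variants segregate more freely at low recombination and hide adaptation there. That would seriously bias a simple McDonald-Kreitman count, but fitting the frequency spectra in each bin addresses most of it. Linked selection will leave some residual error.

Could gene content do it? Rapidly adapting immune or male-biased genes can lift individual bins, but they would need to be strongly and systematically sorted by crossover rate to drive a trend across 6,141 genes.

We could conclude that adaptive protein evolution increases with recombination, with diminishing returns, as expected if Hill-Robertson interference impedes beneficial substitutions where crossing over is rare. The threefold figure is approximate and the causal interpretation is an inference. The plateau suggests that further crossing over buys little, although it doesn't show that interference has vanished.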